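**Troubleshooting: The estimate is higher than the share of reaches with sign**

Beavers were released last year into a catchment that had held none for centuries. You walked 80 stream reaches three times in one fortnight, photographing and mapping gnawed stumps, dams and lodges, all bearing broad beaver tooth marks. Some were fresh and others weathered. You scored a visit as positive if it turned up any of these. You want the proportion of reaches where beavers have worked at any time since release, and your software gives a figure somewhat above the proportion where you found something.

**Likely cause.** The model is allowing for reaches where sign was present but overlooked on all three walks. This is expected behavior.

**What to rule out.** Combining signs misleads when a positive can arise at a site that does not meet your definition of occupied. Typical routes are old sign taken as evidence of current residents and sounds wrongly placed inside a plot. Such surveys need each observation graded as ambiguous or unambiguous, so that true and false detection probabilities can be estimated for each sign.

Your question covers the whole period since release, and none of the sign can predate that. A weathered stump is therefore as valid as a fresh one. The tooth marks identify the maker, and stumps and structures are fixed in the reach where they were mapped. Keep the combined score.

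**What to do.**

1. Retain one 0 or 1 for every reach and walk, including positives based on weathered sign.
2. Fit the standard model, with reach state z ~ Bernoulli(ψ) and observation y ~ Bernoulli(z·p). Here ψ is the probability that beavers have worked a reach, and p is the chance of finding their work on one walk.
3. Let logit(p) depend on water level or bank vegetation if these affected visibility.
4. Simulate survey histories from the fitted model and compare them with yours. Poor fit may mean that heavily worked reaches are much easier to detect than lightly worked ones.
5. Check the size of the correction. With constant p, the observed proportion should be close to ψ × [1 − (1 − p)³]. If p is one half, expect to miss about one worked reach in eight.
6. Report ψ and its interval as the proportion of reaches worked since release. The higher figure needs no repair if these checks are satisfactory.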